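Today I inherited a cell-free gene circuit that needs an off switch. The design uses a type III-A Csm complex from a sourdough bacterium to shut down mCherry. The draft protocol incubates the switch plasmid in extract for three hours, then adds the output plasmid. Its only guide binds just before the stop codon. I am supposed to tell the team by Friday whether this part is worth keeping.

If I run this draft and the wells turn red, I will have learned very little. The biggest problem is the three-hour incubation. It would make sense for a Cascade switch, but a Csm complex that represses when started alongside its reporter can stop showing any effect when started ahead of it. Nobody knows why.

So I will combine 1 nM switch plasmid and 0.5 nM mCherry plasmid from the outset, together with any polymerase plasmid and inducer, and follow fluorescence straight away for 16 hours at 29°C.

The guide by the stop codon is a second route to a false negative. I will add several against the beginning of the mRNA, checking that their target flanks cannot pair with the crRNA tag. After subtracting plain mix, I will divide each endpoint by that of a nontargeting guide. A template-strand guide should give roughly one.

Our complex may differ from the few examined this way. If the circuit really needs preloading, I will try my best guide under both schedules, each normalized to its own nontargeting reaction. A negative on Friday will only mean that the part is unproven.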